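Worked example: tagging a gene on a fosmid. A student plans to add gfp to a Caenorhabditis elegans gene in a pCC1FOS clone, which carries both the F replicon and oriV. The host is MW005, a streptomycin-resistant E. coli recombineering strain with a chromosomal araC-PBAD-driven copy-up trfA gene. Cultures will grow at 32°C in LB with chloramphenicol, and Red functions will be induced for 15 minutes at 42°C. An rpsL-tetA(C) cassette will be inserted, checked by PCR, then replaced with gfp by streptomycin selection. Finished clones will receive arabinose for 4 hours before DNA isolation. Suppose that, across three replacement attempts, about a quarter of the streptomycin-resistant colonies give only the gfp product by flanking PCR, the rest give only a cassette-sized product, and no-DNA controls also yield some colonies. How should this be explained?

The thing to consider with this host is whether leaky trfA expression raises the fosmid's copy number during recombineering. Because rpsL-mediated sensitivity is dominant, a cell with one replaced copy and several unreplaced copies would still die on streptomycin. However, PBAD is fairly tight without arabinose, which you add only at the end. Substantial multicopy carriage would tend to give poor recovery or mixed PCR products, whereas you repeatedly recover clean gfp clones at a useful frequency.

The cassette-sized colonies fit the usual weakness of counterselection. A point mutation in the cassette's rpsL, or gene conversion from the resistant chromosomal allele, removes streptomycin sensitivity without changing the product's length. Such cells arise during growth whether or not you add DNA, which explains the colonies on your control plates. Most should remain tetracycline resistant.

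This is a working replacement with ordinary background from loss of rpsL function, and a quarter correct is quite usable. Screen about 12–16 colonies, restreak the gfp-positive ones, confirm that they are tetracycline sensitive, and sequence the insert and junctions. Then induce with arabinose as planned and check the fosmid by restriction digest.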